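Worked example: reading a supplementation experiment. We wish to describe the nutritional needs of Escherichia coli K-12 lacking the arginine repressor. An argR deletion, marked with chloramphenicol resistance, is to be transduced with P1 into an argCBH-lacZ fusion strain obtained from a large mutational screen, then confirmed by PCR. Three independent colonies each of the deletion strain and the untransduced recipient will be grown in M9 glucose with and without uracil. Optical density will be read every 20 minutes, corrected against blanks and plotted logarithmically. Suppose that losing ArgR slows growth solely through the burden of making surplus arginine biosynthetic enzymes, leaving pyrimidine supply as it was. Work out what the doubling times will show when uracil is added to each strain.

Uracil enters the pyrimidine pool by salvage, so it speeds growth appreciably only when pyrimidine synthesis is limiting. It does not relieve the cost of making surplus arginine enzymes.

Could the screened recipient already be short of pyrimidines? It could, but P1 replaces only about 100 kb at most around argR, far from the fusion. Both strains therefore keep essentially the same background, and the untransduced recipient would reveal any such requirement.

The deletion strain will have the longer doubling time both with and without uracil. Each strain's doubling time will stay about the same or, if their shared background is pyrimidine-limited, shorten in both. Uracil will not close the gap.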